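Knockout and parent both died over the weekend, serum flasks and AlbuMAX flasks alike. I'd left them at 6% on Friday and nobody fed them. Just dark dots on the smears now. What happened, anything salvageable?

They almost certainly overgrew and crashed. A 6% culture can reinvade to 20% or more, exhausting the glucose and acidifying the medium whichever supplement it has. The dark dots are pyknotic, dead parasites, and since the parent died too, this says nothing about your knockout.

- If you have frozen stocks, thaw both lines today. That is the quickest dependable route, and better for growth comparisons than using survivors of a crash.
- If the knockout is irreplaceable, try a rescue, because a few rings sometimes survive. Spin down each flask, wash once in warm medium, and resuspend at about 2% hematocrit with roughly half fresh red cells. Leave off drug selection at first, unless it is maintaining an episome.
- Feed the rescue daily for the first few days, then every other day, adding fresh cells weekly. Smear twice a week, looking for rings with blue cytoplasm. Survivors usually show within one to two weeks, and I'd give up after three to four.
- If nothing returns, look for a frozen bulk transfection or sibling clone before transfecting again.

Freeze anything that recovers promptly and recheck its genotype. For future weekends, cut to about 0.2 to 0.5% on Friday at 1 to 2% hematocrit in fresh medium, using the lower end if they're schizonts, which will reinvade twice by Monday.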